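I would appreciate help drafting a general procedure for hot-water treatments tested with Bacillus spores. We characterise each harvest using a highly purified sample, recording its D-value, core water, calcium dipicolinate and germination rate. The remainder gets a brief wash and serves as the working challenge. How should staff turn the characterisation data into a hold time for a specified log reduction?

The customary calculation multiplies the recorded D-value by the logs required, but here it is likely to give too short a hold. Briefly washed spores are harder to kill with wet heat than their purified counterparts, with a wider gap after growth on plates than in liquid. Your other three measurements can agree perfectly despite that gap.

Write the procedure around the working challenge:

1. Document how it was grown, cleaned and preheated.
2. For at least two independent harvests, compare working and purified portions with equal counts, storage and preheating.
3. Collect timed survivor counts in the treatment liquid at the treatment temperature.
4. Take the required time straight from the log survival plot. Reserve D = −1/slope for plots that stay linear down to the target.
5. Use the longest relevant time, plus heating lag and a batch allowance.
6. Confirm at the coldest location with enough of those spores to demonstrate the reduction, and repeat after any cleanup change.

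Support is limited to a few strains, mostly at 90–93 °C. Neither a conversion factor nor an effect at autoclave temperatures is established, so rely on your own curves.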